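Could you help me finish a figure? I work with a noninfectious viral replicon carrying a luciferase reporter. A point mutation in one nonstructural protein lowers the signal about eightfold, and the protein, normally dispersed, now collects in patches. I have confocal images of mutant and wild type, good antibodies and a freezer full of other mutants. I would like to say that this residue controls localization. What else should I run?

First find out whether any equally weak replicon produces those patches.

1. From your freezer, pick preferably two mutants that are also down about eightfold, with changes in a functionally separate region. Neighboring mutations could share your mechanism.
2. Verify the match on the day of imaging. Divide luciferase by its four-hour reading, then by the corresponding wild-type ratio. Confirm that viral protein drops similarly.
3. Stain these controls together with your mutant, wild type and a polymerase-dead replicon for background.
4. In randomly selected positive cells, measure each punctum's shortest distance to the nuclear edge. Summarize per cell and repeat independently.

If the controls look like wild type while yours stays clustered, weak replication alone cannot explain it. If they cluster too, specificity is unproven. Neither outcome shows that the patches cause the replication defect.

A plasmid is tempting because it removes replication altogether, but proteins can cluster from plasmids while looking normal in replicons, and a normal plasmid image does not predict behavior during replication. Experience differs between labs, so check either plasmid outcome in your own replicating cells.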